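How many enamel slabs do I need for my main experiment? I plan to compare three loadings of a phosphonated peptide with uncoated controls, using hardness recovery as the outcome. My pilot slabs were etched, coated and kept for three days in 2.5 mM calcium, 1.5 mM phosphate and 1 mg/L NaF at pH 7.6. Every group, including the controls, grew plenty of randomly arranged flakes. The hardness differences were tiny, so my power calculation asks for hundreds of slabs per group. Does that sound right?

I would not size anything from that pilot. Abundant flakes on bare enamel suggest that your strongly supersaturated buffer precipitates spontaneously. That can swamp a working peptide despite the fluoride, and extra slabs would only measure the masked effect more precisely.

Redo the pilot in artificial saliva of recorded composition, changed daily, for about six days, with an interim sample on day three. Include bare and unmodified-peptide slabs, which should acquire little mineral, and keep a buffer arm.

Beforehand, leave each medium without slabs at 37 °C for 24 hours. If sediment appears or extinction at 405 nm rises, lower calcium, phosphate or pH and retest.

Verify in cross-section that new crystals line up with and join the enamel. Then calculate recovery from nanoindentation as (treated − etched)/(sound − etched). Base your power calculation on the new between-slab variation and the smallest difference worth detecting.

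The precipitation explanation is likely but unproven, and the peptide could still fail. Running both media will show whether the buffer was hiding an effect.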